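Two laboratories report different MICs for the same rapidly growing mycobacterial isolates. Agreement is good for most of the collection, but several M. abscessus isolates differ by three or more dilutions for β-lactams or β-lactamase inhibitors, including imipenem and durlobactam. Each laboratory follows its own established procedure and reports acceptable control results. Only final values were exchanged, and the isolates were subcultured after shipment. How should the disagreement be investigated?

Start by comparing raw records and protocols, because the likeliest cause is a difference in reading time or drug handling. Imipenem and durlobactam decay during incubation, so slower isolates read on day 5 can look much more resistant than on day 3, while faster control strains still pass. Exchange plate images, reading days, endpoint rules, stock ages, media, temperatures and inoculum counts. Check whether durlobactam was tested alone, at a fixed concentration or in a ratio. Consistently higher values at one site favour a procedural cause.

Ask too whether either laboratory uses agar. Durlobactam-resistant M. abscessus, particularly mutants lacking PonA1, can have high agar MICs with nearly unchanged broth MICs, while susceptible controls agree. Don't assume this explains the imipenem differences.

Next consider inoculum, since rough, clumping isolates are hard to standardise and read. Subculture may also have picked different members of a mixed population, so inspect both stocks for purity and smooth and rough colonies.

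The decisive experiment is a blinded swap. Each laboratory tests both laboratories' stocks of the discordant isolates, plus two concordant ones and M. peregrinum ATCC 700686, in triplicate. Run each local method alongside a shared CLSI M24 protocol, using one lot of cation-adjusted Mueller-Hinton broth, fresh drug, about 5 × 10⁵ CFU/mL and 30 °C. Photograph plates on days 3, 4 and 5 and cross-read them.

Differences that follow the laboratory indicate method or reading. If durlobactam MICs are reproducibly high only on agar, report both values and sequence ponA1, since agreement in broth can't exclude resistance. Differences that follow the stock call for testing separate morphotypes and sequencing to detect a mix-up or variant. Accept agreement within one dilution, and refer unresolved isolates to a reference laboratory.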